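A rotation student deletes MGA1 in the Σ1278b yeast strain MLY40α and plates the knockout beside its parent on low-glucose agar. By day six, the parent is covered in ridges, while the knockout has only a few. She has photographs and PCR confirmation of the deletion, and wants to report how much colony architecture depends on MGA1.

**1. How does such a contrast arise?**

Two defects act together. MLY40α carries a RIM15 nonsense allele, 1216G>T, which removes the protein's kinase domain. Alone, it barely alters the colony, but it strongly enhances the otherwise weak effects of mga1Δ and tpk2Δ. Her knockout is a double mutant.

**2. Why doesn't the parental control account for this?**

Sharing a mutation does not cancel its interaction with the deletion. Her plates show only what MGA1 contributes when RIM15 is broken. She should sequence RIM15 in the nominally congenic partner MLY41a, confirm that it is intact, and delete MGA1 there. She should then grow that knockout beside MLY41a on yeast extract and peptone agar with 0.5% glucose and score blind on day six, expecting little or no change.

**3. Could mating type explain the difference between her two knockouts?**

It can explain a small part, since MATα colonies in this lineage are somewhat less complex regardless of RIM15. To separate the effects, she can cross the new knockout to a differently marked rim15Δ strain, dissect tetrads, and compare all four genotypes within each mating type.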